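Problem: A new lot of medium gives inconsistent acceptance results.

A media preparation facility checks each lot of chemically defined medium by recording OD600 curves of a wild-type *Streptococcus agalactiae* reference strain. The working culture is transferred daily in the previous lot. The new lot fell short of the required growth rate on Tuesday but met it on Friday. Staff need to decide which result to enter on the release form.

It is tempting to trust the later, better-adapted culture, but its genotype may have changed. As few as one to three defined-medium overnights can select mutants in *fabT*, the fatty acid synthesis repressor gene, which could flatter a poor lot.

Restart from frozen stock and preculture only in Todd Hewitt. Wash twice in sugar-free defined medium, then inoculate both lots at once. Base release on this run, after checking population *fabT* traces from its start and end for mixed peaks. This selection is not established for every recipe, so sequence Friday's culture too before blaming it.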